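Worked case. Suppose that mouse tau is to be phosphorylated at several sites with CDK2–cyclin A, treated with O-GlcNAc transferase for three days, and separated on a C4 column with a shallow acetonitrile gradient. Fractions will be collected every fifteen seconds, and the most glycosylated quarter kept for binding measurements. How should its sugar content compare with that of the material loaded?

Begin by asking what else varies among the molecules being sorted. Partial reaction at several sites yields a large family of products, each with its own retention. Adding a group that moves each member only slightly may simply place it on top of an unmodified relative, leaving all fractions similar in their content of that group.

In this case the kinase supplies the family, and GlcNAc supplies the slight movement. Such overlap is the probable reason that C8 enriches unphosphorylated O-GlcNAc tau, yet gives no detectable enrichment after phosphorylation by ERK2 or brain extract. One should therefore suspect that the retained quarter will resemble the load, with three quarters discarded for nothing. A different column and kinase make this a prediction to be tested.

The preferred route is to glycosylate, enrich, recycle the poor fractions, and only then phosphorylate. Heavy prior phosphorylation offers only about 1.4-fold more glycosylation, and the sugar leaves ERK2's total almost unchanged, though CDK2 need not be so tolerant. Run both orders on a small scale. Dephosphorylate aliquots of the C4 fractions, and divide their mass gains by 203 Da to see whether sugar content varies. Also compare CDK2 phosphorylation of plain and glycosylated tau, at 80 Da per phosphate. If the unphosphorylated protein enriches and remains a good substrate, scale up with the kinase last.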